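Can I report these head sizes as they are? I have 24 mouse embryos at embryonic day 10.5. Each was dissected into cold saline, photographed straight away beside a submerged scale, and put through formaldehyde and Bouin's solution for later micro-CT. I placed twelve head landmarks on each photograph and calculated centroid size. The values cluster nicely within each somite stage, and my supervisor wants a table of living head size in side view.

Yes, you can. Your landmarks come from photographs taken before the embryos met any fixative, so nothing that happened to the tissue afterwards can affect those numbers.

A correction is needed when living size is inferred from tissue that has already been fixed. Formaldehyde followed by Bouin's can take about a quarter off the linear size of a head at this stage, and fresh centroid size is then roughly the fixed value divided by 0.735. Dividing your values that way would inflate good measurements by more than a third.

Go ahead in the ordinary way. Convert the coordinates to millimetres with your scale, sum the squared distances of the landmarks from their centroid, and take the square root. Tabulate the mean and spread by somite stage, and describe them as two-dimensional measurements of freshly dissected embryos.

If you later take sizes from the scans, shrinkage will matter. Labs differ in how much they see, so check yours by rephotographing the fixed embryos, submerged in the same pose, and dividing their mean size by the fresh mean.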